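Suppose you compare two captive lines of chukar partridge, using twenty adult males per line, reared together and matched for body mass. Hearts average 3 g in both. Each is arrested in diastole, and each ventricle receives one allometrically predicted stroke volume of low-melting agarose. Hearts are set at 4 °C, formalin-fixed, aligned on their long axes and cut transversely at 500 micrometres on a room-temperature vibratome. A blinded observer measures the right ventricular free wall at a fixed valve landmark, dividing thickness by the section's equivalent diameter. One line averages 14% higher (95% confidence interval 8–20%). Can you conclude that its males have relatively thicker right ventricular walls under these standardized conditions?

The interval excludes zero comfortably, and common rearing, matched body mass and blinding remove the obvious biases. What remains is whether the ratio could differ between lines without a difference in relative wall thickness.

Filling is the strongest candidate, because the thin right ventricular wall stretches readily. If one line had a smaller chamber, the same agarose volume would distend it more and thin its wall, even if the walls were equally thick at equal pressure. However, the claim concerns thickness under the standardized conditions. Both lines are arrested in diastole and, having matched body and heart masses, receive essentially the same volume. A wall that is thicker around that volume is a real difference of the kind claimed, and any error in the allometric prediction gives both lines the same wrong volume.

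The denominator could also be responsible. Producing a 14% higher ratio with identical walls would require a section about 12% narrower, or 23% smaller in area. With equal tissue mass and equal filling, those hearts would need to be roughly 30% longer or markedly different in taper, an implausible explanation for two lines of one species.

Section position matters because the avian right atrioventricular valve is a muscular flap that joins the free wall. Yet long-axis alignment and a fixed landmark place the measurement at a corresponding site, and 500-micrometer sections locate it to within about a quarter of a millimeter in a heart a couple of centimeters long. Residual error should mainly add scatter, which the interval already includes. Nor will the support melt during cutting, since low-melting agarose, once set, stays solid far above room temperature. Fixation shrinkage is shared by both lines and largely cancels in the ratio.

The risk that preparation created the difference is small. Males of that line can be concluded to have relatively thicker right ventricular free walls at this landmark under these conditions, by about 14% (8–20%).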